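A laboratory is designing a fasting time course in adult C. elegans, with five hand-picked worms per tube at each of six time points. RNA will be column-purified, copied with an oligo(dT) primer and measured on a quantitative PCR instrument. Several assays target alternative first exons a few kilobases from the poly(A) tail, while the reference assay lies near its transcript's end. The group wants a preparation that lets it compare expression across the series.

Start from how the signal arises. A molecule is counted only if reverse transcriptase can travel from its tail through the assay site. If breaks fall randomly at a rate b per nucleotide, the fraction unbroken over a distance d is exp(−bd). The measured ratio of target to reference is therefore multiplied by exp[−b(d_target − d_reference)]. Any difference in breakage between tubes will look like regulation. Cutting RNA hardly changes its mass, so concentration gives no warning.

It follows that b must be kept small from the moment of lysis. Warm detergent and proteinase K, the customary way through the cuticle, can degrade RNA substantially, probably because nucleases remain active while the animal slowly dissolves. Later shearing and purification cannot rejoin the pieces. Breaking undigested worms mechanically in a denaturant recovers a similar amount and leaves it essentially intact. This leads to the following procedure.

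1. Load each mill-compatible tube with a 5 mm RNase-free steel bead and 350 µL of RLT containing 1% beta-mercaptoethanol.
2. Add the washed worms in minimal liquid and confirm that all five arrived. Do not soften them first.
3. Run a TissueLyser at once for 2 minutes at 20–30 Hz at room temperature, then reverse the rack and repeat.
4. Centrifuge at full speed for 3 minutes and recover the supernatant, which can wait at −80°C.
5. Add one volume of 70% ethanol, purify by RNeasy, and elute in the minimum permitted volume.

These settings are starting points, so first try them on triplicate pools of about 30 worms. Measure yield by fluorometry and integrity by capillary electrophoresis, seeking sharp ribosomal peaks and an RNA Quality Number of 8 or more. Carcasses or low yield call for longer milling or smaller beads, while poor integrity calls for less delay and warming. Larger pools cannot guarantee the quality of tiny samples, so carry a control pool through the experiment and compare 5′ and 3′ assays of a single-isoform transcript across tubes.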